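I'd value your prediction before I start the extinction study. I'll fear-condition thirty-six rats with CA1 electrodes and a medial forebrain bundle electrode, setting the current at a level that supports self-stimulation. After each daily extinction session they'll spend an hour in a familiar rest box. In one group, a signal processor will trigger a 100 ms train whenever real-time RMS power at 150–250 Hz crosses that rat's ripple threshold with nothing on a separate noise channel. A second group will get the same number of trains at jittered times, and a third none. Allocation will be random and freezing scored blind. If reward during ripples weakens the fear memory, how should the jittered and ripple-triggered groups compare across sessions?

Ripples last only about 30–100 ms, so I first wonder whether your trains will arrive in time. Band-power detection on a signal processor typically takes roughly 10–30 ms, so most should start during the ripple or just after it. Individual thresholds and the noise channel should reject most chewing and movement artefacts. Missed small ripples and occasional false triggers would dilute the effect, but erasing it would require timing little better than chance, which is unlikely here.

I'd therefore expect similar freezing in the first session, before any stimulation, then a faster decline in the ripple-triggered rats, which should reach low freezing in fewer sessions. The jittered group should lag, probably close to the unstimulated rats.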